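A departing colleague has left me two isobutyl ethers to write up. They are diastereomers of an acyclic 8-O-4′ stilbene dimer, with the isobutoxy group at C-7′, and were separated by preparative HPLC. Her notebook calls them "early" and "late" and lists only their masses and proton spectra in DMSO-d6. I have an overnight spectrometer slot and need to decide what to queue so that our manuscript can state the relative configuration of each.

In pairs like this, C-7′ and C-8′ both resonate about 0.5–1 ppm further downfield in threo than in erythro. My night is therefore best spent on two carbon spectra, matched in solvent, temperature and concentration, and sharp enough to resolve a few tenths of a ppm. Whichever ether is higher at both positions gets a provisional threo label.

I also need HSQC and HMBC. C-7′ lies downfield of C-8′ in these ethers, opposite to the alcohols, so copying an alcohol's peak order would mislead me.

Her proton spectra cannot decide this, because the H-7′/H-8′ couplings practically coincide in DMSO-d6, even without a 7′-hydroxyl. Rotational averaging is the likely, though unproven, reason. I will skip ROESY, which also fails to distinguish the isomers.

If we have the corresponding alcohols, I will check in acetone-d6 that the one with the downfield carbons has the larger coupling, roughly 7 Hz against 6. That check is untested for ethers. Should the criteria conflict, I will call the assignment tentative.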